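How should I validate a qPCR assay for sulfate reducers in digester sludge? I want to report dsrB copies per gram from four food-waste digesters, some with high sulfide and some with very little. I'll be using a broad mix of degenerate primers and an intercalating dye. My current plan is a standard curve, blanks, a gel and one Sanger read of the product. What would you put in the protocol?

Keep all of that, and add a measurement of how much of the product is dsrB. With clean blanks, the right band and a matching read establish presence. However, the dye counts all double-stranded DNA, a gel can't resolve products of similar length, and a bulk read hides sequences that are individually rare.

The known example is assA in fuel-contaminated groundwater, where pooled primers can pass your checks although most clusters from the reamplified, deep-sequenced product can't be confirmed as target. Your primers and sludge may behave well, so check the product before discounting any counts.

1. Choose one high-count sample and one background sample, such as sludge from a low-sulfide digester. That background may contain real dsrB, so its signal doesn't test specificity.
2. Clone the original qPCR products directly, without another round of PCR.
3. Sanger-sequence about 20 clones per sample.
4. Search each as both nucleotide and translated sequence against a general database. Look at the annotations as well as the scores, because a strong match can be to something else entirely.
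5. Sort the clones into dsrB, clearly unrelated and unmatched, and divide each tally by the number sequenced for that sample.

If you already have amplicon reads from these products, you can start there. Add up the reads in each category, since a handful of dsrB clusters could outweigh a long list of rare oddities. Library reamplification can shift the proportions, so confirm the result by cloning.

Where most clones are dsrB and the gel shows no extra bands, large off-target inflation is unlikely and you can use the counts. Where many are clearly unrelated, the counts are probably too high. The thing to try then is primer redesign, followed by fresh checks of specificity and coverage.

Until you have shown a mostly target product, report apparent copies per gram, say they may be inflated, and don't describe them as conservative on the grounds that the primers miss some variants.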